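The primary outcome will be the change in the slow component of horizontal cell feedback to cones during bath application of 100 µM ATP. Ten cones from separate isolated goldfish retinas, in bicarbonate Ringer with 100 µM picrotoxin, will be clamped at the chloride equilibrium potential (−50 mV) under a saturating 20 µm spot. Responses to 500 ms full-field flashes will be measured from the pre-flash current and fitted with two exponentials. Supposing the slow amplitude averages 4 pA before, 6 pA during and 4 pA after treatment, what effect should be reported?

I'll start with what this current represents. The saturating spot holds the cone's own light response at its limit, so the full-field flash mainly reveals feedback acting on its calcium current. Clamping at the chloride equilibrium potential minimises chloride currents, and picrotoxin blocks ionotropic GABA input.

Could ATP open P2X channels on the cone and add a cation current? If it did, a steady current at a fixed voltage would shift the holding level, which is removed by measuring from the pre-flash current. To mimic the result, it would have to change by about 2 pA in time with the flash and with kinetics like those of the slow component. Bath-applied ATP gives me no particular reason to expect that. A large conductance could degrade the clamp, but even a rough 50 pA through 20 MΩ gives only a 1 mV error. I would look at holding current and input resistance, without expecting them to explain a 50% increase.

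I also wonder whether the fit could trade amplitude between its two exponentials. That would become serious if the time constants converged or the slow one stretched well beyond the 500 ms flash. Nothing given suggests either, and the fitted time constants and averaged traces will show whether the late current really grows.

Finally, rundown or drift could change the amplitude over a recording, but a steady trend would not produce a rise followed by a return to the starting value. The bracketing measurements both average 4 pA, so no correction is needed.

I would report that 100 µM ATP reversibly increased the slow feedback component at −50 mV by 2 pA, from 4 to 6 pA, which is a 50% increase, with the confidence interval from the ten paired differences. Whether ATP acts through hydrolysis and cleft pH or through receptors is a separate question.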